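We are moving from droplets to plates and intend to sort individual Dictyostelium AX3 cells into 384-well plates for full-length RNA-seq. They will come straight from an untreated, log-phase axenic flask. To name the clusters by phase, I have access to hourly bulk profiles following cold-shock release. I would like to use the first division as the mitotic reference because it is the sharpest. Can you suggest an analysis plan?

Begin with 5–7 h as your late-G2/M/S reference and about 3 h for growth. Your sorted cells are still unsynchronized AX3, whose cytokinesis markers are enriched for genes peaking before the second division. Their growth markers match the time near the first, so your choice could mislabel them.

These windows are serviceable, though not demonstrably the best. Plot your markers over every hour beside division counts, and check the labels using cells staged by PCNA reporter and time since division. If cytokinesis markers climb mainly before the second division and ribosomal genes crest near the first, keep these windows.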